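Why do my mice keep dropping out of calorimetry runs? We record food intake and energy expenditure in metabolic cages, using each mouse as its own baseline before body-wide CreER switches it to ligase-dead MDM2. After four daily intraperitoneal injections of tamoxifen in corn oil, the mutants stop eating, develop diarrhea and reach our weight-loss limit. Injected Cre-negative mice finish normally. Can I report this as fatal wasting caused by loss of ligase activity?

**Best answer:** Try another injection route first. Your allele lets p53 accumulate, and an abdominal bolus of tamoxifen in oil may stress the gut at just that moment. A survivable genotype can then look fatal. Neither the baselines nor the Cre-negative mice would reveal this, since the injury needs mutation and procedure together.

With protocol approval, pilot subcutaneous dosing in a few mutants and Cre-positive wild-type littermates. Mice over 20 g get 3 mg on day 1 and 2 mg on days 2–4, or 150 µL and then 100 µL of a 20 mg/mL stock. Rotate sites over the back, watch for leaks and weigh daily.

Examine the gut 5 and 10 days after the first dose. Confirm p53 accumulation and compare switching with your earlier animals by allele-specific PCR, since weak induction would also keep mice well. If recombination matches and the wasting disappears, repeat the calorimetry with subcutaneous induction, rechecking recombination at the end.

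The evidence for this comes from few animals, so finish the pilot before booking the cages.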